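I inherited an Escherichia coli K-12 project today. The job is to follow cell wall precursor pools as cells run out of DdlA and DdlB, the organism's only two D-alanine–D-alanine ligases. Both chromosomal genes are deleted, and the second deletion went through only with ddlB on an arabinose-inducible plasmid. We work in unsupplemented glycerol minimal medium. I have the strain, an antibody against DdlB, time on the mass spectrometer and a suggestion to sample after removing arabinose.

My first question is whether these cells really need the plasmid. Trouble making a deletion would not persuade me, since skewed recombination or a mild growth defect can conceal a viable mutant. If that were all I knew, I would try curing, sequence before and after, and test any stray mutation.

But these are the only two enzymes that make D-alanyl-D-alanine. The cells need that dipeptide to build peptidoglycan, and my medium supplies none. The requirement follows from known biochemistry, whatever happened during construction. I have no healthy null to look for under these conditions, so I will go ahead with depletion.

1. I will freeze a reference stock and confirm both deletions by PCR.
2. I will grow three independent cultures to early exponential phase with arabinose and the plasmid's antibiotic.
3. I will wash each twice in warm medium and divide it, returning arabinose to one half. Both halves will get the same antibiotic concentration, so the drug and the plasmid are common to both.
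4. I will treat wild type carrying the empty vector the same way, to see what the sugar change does by itself.
5. In a pilot run, I will follow optical density and check cells under the microscope. I need sampling times that come before lysis, because broken cells spill their metabolites.
6. At each chosen time, I will quench one sample rapidly for precursor measurements and save another for a DdlB immunoblot. A dilution series of the starting extract will show how little protein I can detect.
7. I will normalize the pools to biomass and an internal standard, then plot them alongside growth and remaining DdlB.

In the write-up, I will describe the cells as lacking DdlA and depleted of DdlB. Some ligase will persist through carryover and promoter leak, so every time point needs its protein measurement beside it.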